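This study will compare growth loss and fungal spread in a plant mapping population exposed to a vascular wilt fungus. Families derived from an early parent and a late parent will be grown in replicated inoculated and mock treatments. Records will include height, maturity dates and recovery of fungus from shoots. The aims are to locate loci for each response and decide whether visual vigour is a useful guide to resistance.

The analysis will estimate the indirect association through development time before making any claim of independence. Separate loci do not guarantee uncorrelated traits, and vigorous families need not contain less fungus.

**Variables.** Development time, D, will be days to maturity in mock plants, since infection can accelerate slow families disproportionately. Relative height, H, will be mean inoculated height divided by mean mock height, to compensate for inherited stature. Colonisation, C, will be the percentage of shoot tips yielding fungus at each family's first fruit maturity, since invasion can depend on flowering. Quantitative PCR will distinguish heavily colonised families.

**Primary prediction.** We will calculate r(H,D) × r(C,D). If slow families are both more stunted and less colonised, the product will be positive, around 0.3 for moderate correlations. Selection for vigour would then mildly favour fungal spread. Evidence for that direction is confined to greenhouse Arabidopsis, and symptoms can rise with colonisation in Brassica crops, so both signs will be estimated here.

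**Remaining association.** We will calculate [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], with an interval from resampling families. A narrow interval around zero will be read as compatible with a developmental explanation, without establishing cause.

**Replication.** The experiment will be repeated across seasons with common reference lines. Each run will be analysed alone because stunting ranks may change with season.

**Mapping and selection.** Loci for H and C will be mapped separately and compared with loci for D, with overlap treated as possible linkage or pleiotropy. Should H yield nothing reproducible, we will map inoculated height after excluding genetic dwarfs, accepting only loci absent from controls. Selection will use direct measurements of both traits.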